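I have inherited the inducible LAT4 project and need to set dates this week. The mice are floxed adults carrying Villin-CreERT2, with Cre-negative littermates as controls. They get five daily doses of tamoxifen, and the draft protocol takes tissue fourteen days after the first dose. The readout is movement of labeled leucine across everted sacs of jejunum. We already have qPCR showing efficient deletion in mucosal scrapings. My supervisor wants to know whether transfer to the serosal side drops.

Deleting a gene stops the supply of new protein, but the existing molecules keep working until they are degraded or their cells are lost. The waiting time therefore depends on the protein and the tissue.

That causes trouble in kidney tubules, whose cells persist. A stable transporter can still be mostly present in renal cortex at two weeks, when its mRNA has all but gone. For a renal experiment, I would allow about five weeks with a booster, blot cortex separately and add a high-protein diet to expose losses in urine.

My tissue, though, is jejunum. Villin-CreERT2 recombines in the intestinal epithelium, including crypt stem cells, and the absorptive cells are replaced in roughly three to five days. Enterocytes that made LAT4 before tamoxifen will have been shed, taking their protein with them. Day 14 leaves time for about two rounds of replacement after the last dose. I have no reason to extend the wait, and the draft can stand.

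1. I will match the groups for age and sex and give both genotypes the same five tamoxifen doses.
2. I will keep their usual chow, since I set the leucine load directly in the assay buffer.
3. On day 14, I will take the same stretch of jejunum from each mouse at the same time of day.
4. I will incubate the sacs in warm, oxygenated buffer with labeled leucine, including a paracellular marker to identify leaky preparations.
5. I will save adjacent tissue for the routine immunoblot confirming the knockout.
6. I will express serosal leucine accumulation per unit tissue weight and time, average the sacs from each animal and compare genotypes with the mouse as the unit.

I am booking the bench for day 14.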